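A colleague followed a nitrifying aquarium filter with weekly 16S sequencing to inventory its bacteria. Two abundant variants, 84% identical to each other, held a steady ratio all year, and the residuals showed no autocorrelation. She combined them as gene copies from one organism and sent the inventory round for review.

The 84% identity stands out, because copies within a genome usually differ by about 1% or less. Organisms that feed one another can track within counting noise, so the steady ratio cannot justify this merge.

She should classify both sequences, then BLAST each against whole genomes of both assigned taxa and their relatives, comparing full-length matches. If each fits its own taxon closely and the other's genomes poorly, she should restore two entries. Their covariation then suggests an interaction or a shared habitat, which the combined entry would have hidden.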